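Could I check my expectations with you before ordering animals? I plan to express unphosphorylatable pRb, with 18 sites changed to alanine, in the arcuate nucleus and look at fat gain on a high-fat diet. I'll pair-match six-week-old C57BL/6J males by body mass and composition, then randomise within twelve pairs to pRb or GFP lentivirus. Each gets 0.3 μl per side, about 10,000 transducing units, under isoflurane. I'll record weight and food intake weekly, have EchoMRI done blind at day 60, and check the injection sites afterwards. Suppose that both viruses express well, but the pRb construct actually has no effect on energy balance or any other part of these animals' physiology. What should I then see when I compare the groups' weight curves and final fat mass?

The needle is going into a nucleus that controls feeding, and damage there can itself alter fat gain. But 0.3 μl is a modest volume, and both groups get the same surgery and viral dose, so any injury or inflammation should be shared and would not separate them.

With an inert construct, then, I'd expect overlapping weight curves, perhaps with a brief postoperative dip, followed by steady gain on the diet. Food intake and day-60 fat mass should be similar too. C57BL/6J males vary considerably in their response, so individual pairs may differ by several grams, but in either direction, leaving a mean paired difference near zero, within sampling error.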